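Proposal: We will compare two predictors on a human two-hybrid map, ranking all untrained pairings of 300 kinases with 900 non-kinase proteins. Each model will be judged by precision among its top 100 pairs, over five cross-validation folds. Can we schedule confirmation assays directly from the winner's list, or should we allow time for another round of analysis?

Review: A single ranking raises the question of whether it mixes easy and hard cases, since a score lifted by something incidental rewards whoever has more of it. Species can similarly seem to shun a habitat merely because disagreement among maps lowers its score where they live.

For interaction predictors, the easy cases are self-pairs. They are positive so often that a model favouring them can pass validation while finding few partners, so they normally need counting and separate scoring.

That requires a protein to appear on both axes, and none can be both a kinase and a non-kinase. Every hit here joins different proteins. Compare the models as proposed, and schedule the assays from the winner's list.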